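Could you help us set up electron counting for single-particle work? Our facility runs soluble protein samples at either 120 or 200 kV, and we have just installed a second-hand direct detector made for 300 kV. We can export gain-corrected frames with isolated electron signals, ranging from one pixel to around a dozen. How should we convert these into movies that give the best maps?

In such frames, a big event's strongest pixel tends to mark the electron's entry better than its centroid, which is displaced by weak charge that is probably backscatter. Neither point is exact, so your best option is to preserve the event's shape.

1. Threshold and cluster adjoining pixels.
2. Treat five or more pixels as big initially. Refine that by finding the size where half-map Fourier shell correlation (FSC) collapses, using equal event numbers and the same particles and alignments.
3. Distribute one count uniformly over each big event, 1/N for each of its N pixels. Use sub-pixel centroids for the rest.
4. Calculate SNR = 2FSC/(1 − FSC) for this scheme and for centroids alone, using all events and common alignments, and plot the ratio. Experience covers just one detector model, so this check matters.
5. Process the new movies afresh, beginning with motion correction, since they should also align better.

At half Nyquist, expect roughly a fifth more SNR at 120 kV and about a tenth more at 200 kV.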